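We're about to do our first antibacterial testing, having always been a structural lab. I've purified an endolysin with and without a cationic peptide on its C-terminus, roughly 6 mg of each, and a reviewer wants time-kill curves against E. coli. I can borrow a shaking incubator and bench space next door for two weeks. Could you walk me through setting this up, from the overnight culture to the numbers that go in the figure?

You'll mix washed cells with each protein, sample over time and count surviving colonies. Use week one for practice and a dose pilot (0.1, 1 and 10 µM for two hours), and week two for three runs from separate colonies. Pour about 100 LB plates first and dry them well so spots don't merge.

1. Exchange both proteins into 20 mM HEPES, pH 7.4, with only as much salt as they need, since salt often suppresses killing. Filter sterilize, then measure concentration.
2. Grow one colony of a K-12 strain such as MG1655 overnight in 5 mL LB at 37°C and 200 rpm.
3. Dilute 1:100 and grow to an OD600 of 0.5, about two hours.
4. Pellet at 4,000 g for five minutes, wash twice in assay buffer and adjust to OD600 0.1. Dilute 1:25 for roughly two million colony-forming units (CFU) per mL.
5. Mix 250 µL cells with 250 µL protein at twice the final concentration. Compare the proteins at equal molarity, with buffer alone and 10 µg/mL polymyxin B as controls. At 10 µM, a 30 kDa protein needs 150 µg per tube.
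6. Shake at 37°C and sample at 0, 15, 30, 60, 120 and 240 minutes, using the buffer tube for time zero.
7. Immediately make serial tenfold dilutions, 20 µL into 180 µL PBS, changing tips each time. Spot 10 µL in triplicate, from undiluted to 1:10,000.
8. Incubate overnight at 30°C to keep colonies small, and count spots with about 3 to 30.

CFU/mL is the mean count times the dilution factor times 100. Plot log10 CFU/mL against time, showing the mean and standard deviation of the three runs. Mark empty samples at the detection limit, 33 CFU/mL here. A three-log drop is conventionally bactericidal, provided the buffer control stays steady.

If the pilot shows no killing, try both proteins in 20 mM HEPES and 20 mM Tris, each at pH 7.4 and 8.0 (set at 37°C), since buffer and pH can each hide activity. Sample out to 12 hours with a control for each condition, then use one buffer for both curves, extending the time course if needed. Failing that, add 0.5 mM EDTA, with an EDTA-only control. If the reviewer wants growing cells, use cation-adjusted Mueller-Hinton broth and add a 24-hour sample, expecting weaker activity or none.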